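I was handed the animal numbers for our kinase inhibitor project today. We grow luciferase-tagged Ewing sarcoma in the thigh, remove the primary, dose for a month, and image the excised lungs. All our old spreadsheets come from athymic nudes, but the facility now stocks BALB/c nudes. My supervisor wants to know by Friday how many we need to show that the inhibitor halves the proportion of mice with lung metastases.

Ordinarily I would take our old luminescent fraction, shave a little off, and order spare mice. But that fraction is incidence multiplied by the chance of seeing a deposit, which depends on its size. If deposits stay tiny in the new host, both arms will be dark however many animals I buy.

For this model in BALB/c nudes, I should expect almost nothing by camera or by eye, while provisionally assuming that half or slightly more of controls have micrometastases. So histology has to be my primary endpoint from the beginning. If my supervisor insists on imaging, we must source athymic nudes.

My assumption rests on little evidence, and other labs' experience is mixed, so I need to check it here.

First, I will pilot about ten untreated BALB/c nudes, with athymic nudes alongside if possible. I will resect at 0.8–1 cm³ in both and log the days to surgery. Slower primaries would warn me of smaller metastases, although that link is only plausible. I cannot count on a longer wait to bring the light back.

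Second, I will image and then fix every lung, however healthy it looks. On evenly spaced hematoxylin and eosin sections, I will record incidence, focus number and lesion size separately, staining doubtful foci for a human tumor marker.

Third, I will calculate what fraction of histology-positive lungs glowed, which is our imaging sensitivity. I will also recut negative blocks and tighten the spacing if new foci turn up.

Finally, I will size the arms from histological incidences a and b, with mean m:

n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)².

Halving 60% to 30% needs 42 evaluable mice per arm for 80% power at two-sided 5% significance. I will submit that on Friday, plus an allowance for surgical losses, subject to the pilot.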